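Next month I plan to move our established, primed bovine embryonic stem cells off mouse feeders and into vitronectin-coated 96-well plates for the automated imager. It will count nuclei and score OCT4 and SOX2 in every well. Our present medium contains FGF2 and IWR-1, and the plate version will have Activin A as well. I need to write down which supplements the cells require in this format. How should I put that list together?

I should retest IWR-1 before listing it as required. My reason for using it comes from feeders, where withdrawal costs these cells both markers within four to five passages. On vitronectin with FGF2 and Activin A, they can go that long without it and stay positive. Labs differ on this, so I need an answer for our line.

First I'll adapt the cells in the complete medium. Then I'll lay out four sets of wells: 2.5 µM IWR-1, no inhibitor, and each of those with 3 µM CHIR99021 to activate WNT. One plating won't be long enough, so I'll carry all four through five passages and image sister plates.

The wells without CHIR99021 decide the matter. The others should lose the markers only where IWR-1 is missing, which would show me that the cells respond and our inhibitor works.

If withdrawal alone lowers growth, OCT4 or SOX2, IWR-1 stays. Otherwise I'll list it as optional for runs of this length, and keep it in our stocks until I've verified long-term stability, karyotype and differentiation.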